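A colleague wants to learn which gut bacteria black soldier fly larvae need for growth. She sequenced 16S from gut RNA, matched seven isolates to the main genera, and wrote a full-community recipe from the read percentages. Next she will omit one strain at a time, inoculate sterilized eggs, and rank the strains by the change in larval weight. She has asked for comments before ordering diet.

Every omission will be judged against the full mixture, so that recipe needs attention first. It treats RNA reads as cell counts, although rRNA per cell depends on the taxon and its growth state. The top strain could be oversupplied, or the wrong strain could be on top. Such a mixture can be worse for survival than having no bacteria. Omitting a normally useful strain might then improve growth, and she would label it harmful.

She should sequence 16S from bead-beaten DNA of replicate gut pools and use share = member's mean abundance ÷ summed means of all seven. If the largest share far exceeds its surveyed range, she should include more members. Separately grown strains should then be adjusted to equal viable density in nutrient-free buffer and mixed by share, with the total dose taken from feeding-substrate plate counts.

DNA has its own biases, and its advantage is not consistent across labs. Before any omissions, she should check the full mixture's survival and weight against natural-community and germ-free controls, with dishes as replicates, and culture survivors' guts to confirm composition.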